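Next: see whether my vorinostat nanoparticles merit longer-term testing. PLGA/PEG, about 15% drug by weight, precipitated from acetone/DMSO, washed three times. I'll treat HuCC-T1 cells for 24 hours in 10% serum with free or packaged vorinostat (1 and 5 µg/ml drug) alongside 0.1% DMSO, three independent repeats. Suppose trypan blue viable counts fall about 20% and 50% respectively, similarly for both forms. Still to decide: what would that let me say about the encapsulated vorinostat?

The particle wells differ from the DMSO control by containing polymer as well as drug. At 15% loading, the two doses bring roughly 6 and 28 µg/ml of carrier. PLGA/PEG is generally tolerated at hundreds of µg/ml, hydrolyses little in 24 hours, and has been washed of solvent. It would need to be unusually toxic to explain a halving of cell numbers. By contrast, roughly 4 and 19 µM vorinostat is ample to inhibit histone deacetylases, and the free drug produces matching effects at both doses. Empty particles would be a sensible addition later, but carrier toxicity is an unlikely explanation.

The forms may also differ in exposure over time. Particles could release much of their drug into the medium early, so equal effects would not demonstrate particle uptake or sustained release. That limits mechanistic claims without undermining evidence of activity.

The result would support saying that packaged vorinostat remains biologically active and reduces viable HuCC-T1 numbers about as much as free drug at these doses over 24 hours, through growth arrest, death or both. That justifies longer-term testing, where a release curve and a washout comparison can show whether packaging adds an advantage.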